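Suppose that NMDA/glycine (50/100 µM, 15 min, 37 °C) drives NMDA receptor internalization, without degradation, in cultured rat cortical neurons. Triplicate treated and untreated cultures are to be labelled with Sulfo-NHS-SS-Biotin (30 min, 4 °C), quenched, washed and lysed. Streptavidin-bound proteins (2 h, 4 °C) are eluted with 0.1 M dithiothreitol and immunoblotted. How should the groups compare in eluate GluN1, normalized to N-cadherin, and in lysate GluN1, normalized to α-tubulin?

Because you label after treatment, the eluate samples receptors still on the surface at the end of the 15 minutes, while the lysate contains both surface and internal receptors. Chilling largely stops trafficking, so that distribution should hold during labelling.

One concern is that the reagent could enter the neurons and tag internalized GluN1, masking the change. However, its charged sulfonate group keeps it out of intact cells, endocytosis is negligible at 4 °C, and you quench before lysis. NMDA can injure neurons, but erasing the difference would require a substantial fraction to become leaky during labelling. Most death after such a brief exposure develops over hours, so that is unlikely here. Probing the eluate for α-tubulin, which should be nearly absent in both groups, is an easy check.

The other consideration is N-cadherin, whose trafficking and cleavage can respond to NMDA receptor activity. To cancel the result, its surface pool would have to fall proportionally as much as surface GluN1. A modest shift in this abundant protein is more plausible over 15 minutes, and would alter the size of the effect without removing it. You can see any such shift by comparing raw N-cadherin bands in eluates prepared from equal input.

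You should therefore see lower eluate GluN1/N-cadherin in the treated cultures, and essentially the same lysate GluN1/α-tubulin in both groups. Dithiothreitol cleaves the linker and releases the captured surface proteins equally in each, so the eluate decrease reflects fewer surface receptors. Together with the unchanged total, that is the expected pattern for internalization without degradation.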